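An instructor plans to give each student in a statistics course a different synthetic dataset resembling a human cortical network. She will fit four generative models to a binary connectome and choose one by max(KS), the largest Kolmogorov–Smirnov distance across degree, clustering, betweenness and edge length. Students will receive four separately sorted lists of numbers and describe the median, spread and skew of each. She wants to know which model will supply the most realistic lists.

**1. When does choosing a connectome model by max(KS) mislead?**

It misleads when a low score is taken to mean that the model puts connections in the right places or follows the brain's wiring rule. A KS distance ignores which region holds which value. Models of human cortex can therefore score well while misplacing hubs and missing most long edges within a hemisphere. Claims about anatomy need separate measurements of where the hubs and edges fall.

**2. Does that problem affect this exercise?**

No. The students receive separately sorted lists and describe each on its own. Sorting discards the regions' identities, along with any pairing between one measure and another. Two networks with the same four distributions yield identical handouts, even if one has its hubs in frontal cortex and the other in occipital cortex. Median, spread and skew are properties of a distribution, so distributional similarity is exactly what the instructor needs, and it is what max(KS) measures.

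**3. How should she choose the model and prepare the data?**

First, she computes degree, clustering and betweenness for every node of the real network, and the length of every edge. She then generates networks with the same nodes and edge count over a range of parameters for each model. For each measure, the KS distance is the largest vertical gap between the synthetic and real cumulative distributions. The largest of those four distances is the network's score.

Next, she keeps each model's best parameters, generates 100 binary networks with them and averages their scores. She selects the model with the lowest mean max(KS), draws one network per student, and hands out its four sorted lists.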